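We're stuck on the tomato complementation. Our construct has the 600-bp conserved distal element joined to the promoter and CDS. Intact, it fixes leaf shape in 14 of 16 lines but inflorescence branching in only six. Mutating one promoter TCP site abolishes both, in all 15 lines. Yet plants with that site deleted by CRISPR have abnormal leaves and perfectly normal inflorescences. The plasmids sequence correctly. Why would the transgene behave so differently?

My best bet is that the native locus has redundant inflorescence enhancer activity that your construct lacks. In the genome, other elements keep the gene on in the inflorescence meristem without the TCP site, whereas the trimmed transgene depends entirely on it. Leaves need the site in both settings. Branching rescue in only six of 16 lines already suggests that the intact construct is barely sufficient there, which can make a motif look essential. The missing sequence could flank the 600 bp, even where conservation is poor, or lie in introns or downstream.

Next likeliest is spacing, since moving the distal element against the promoter may change which factors it needs. The two mutations also differ: a substitution can create a repressor site, while a deletion can rebuild a motif at the junction. Compare the actual sequences for this first, as it costs nothing.

The quickest informative experiment is to measure transcript in young leaves and dissected transition and inflorescence meristems, comparing wild type, the null, the CRISPR allele and several lines of each transgene. Redundancy predicts near-normal meristem expression in the CRISPR plants, marginal expression from the intact transgene and little from the mutant one. Use in situ hybridisation if levels don't track rescue, because timing or domain could be wrong.

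To establish the cause, put the exact CRISPR deletion into your current construct, and test intact and mutant versions with the distal element extended to several kilobases of native sequence. Flanks may not be enough at your locus, so if you can, also test both versions of a genomic fragment with native spacing, introns and downstream sequence. If the deletion behaves like your present mutation, the allele difference is excluded. If either larger mutant construct rescues branching but not leaves, context is the answer. Use meristem chromatin accessibility and conservation to choose the boundaries, leaving generous margins, and score about 15 lines each, counting branches on several inflorescences. Build any further motif mutants on the version that comes closest to wild type for both traits.

If the region is too large to clone, delete candidate enhancers in both the TCP deletion and wild-type backgrounds, looking for branching specific to the double mutants. Meanwhile, trust the endogenous allele for what the plant requires.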